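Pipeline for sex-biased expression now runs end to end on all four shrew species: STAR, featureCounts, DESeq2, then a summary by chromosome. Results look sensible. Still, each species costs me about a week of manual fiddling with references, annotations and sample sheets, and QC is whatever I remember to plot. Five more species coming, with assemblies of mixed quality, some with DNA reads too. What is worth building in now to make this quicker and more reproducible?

Automate reference preparation first, and drive everything from one config file per species in Snakemake or Nextflow, with pinned containers. I'd build in this order:

1. Make one reference step that standardises annotations with AGAT, checks that FASTA and GTF names match, and builds the STAR index with settings scaled to the assembly.
2. Generate sample sheets from one master table, failing early on missing files, duplicate IDs or sex confounded with batch. Infer strandedness from the reads.
3. Produce a fixed report with MultiQC, PCA, BUSCO and a sex check from Xist and Y genes where identifiable.
4. Assign scaffolds to chromosomes. With DNA from both sexes, X sequence shows half the normalised depth in males. Otherwise use synteny and flag the calls as inferred. Scan depth in windows, since male assemblies can hide Y sequence inside the X or autosomes, mimicking male-biased expression. Set aside blocks with female depth below about 30% of male depth as candidate Y, to confirm by male-specific PCR. This cutoff misses some Y. Take care with the Sorex araneus group, whose X includes a fused autosome.
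5. Use OrthoFinder to get one-to-one orthologues for comparisons across species.

For poor annotations, try Liftoff from a close relative, or BRAKER with your RNA-seq if none is close. Keep an unassigned category so unplaced scaffolds never count as autosomal by default.

Before adding species, reproduce your four existing results and save a small subsampled dataset as a regression test. Then try the worst new assembly first, since it will expose the most assumptions.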